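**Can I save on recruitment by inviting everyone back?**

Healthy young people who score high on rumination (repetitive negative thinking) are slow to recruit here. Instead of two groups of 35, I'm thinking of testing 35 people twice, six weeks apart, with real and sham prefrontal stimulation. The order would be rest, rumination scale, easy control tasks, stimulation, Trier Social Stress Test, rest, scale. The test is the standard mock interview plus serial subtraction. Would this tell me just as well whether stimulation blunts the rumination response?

Don't count on that saving. With this population and sequence, around 40% rise reliably above the initial resting score on their first test, but you should plan for only 2–5% on their second. Counterbalancing spreads that loss across treatments without restoring the response. People still feel stressed, so the session will look successful.

If you are forced into a crossover, register a first-visit comparison in advance. Use matched 7-minute rests and give the scale again just before the interview, since it is possible that the initial score obscures a later rise.

Against each baseline, divide each person's change by SD × √(2 × (1 − r)), where SD is the baseline standard deviation and r is reliability, keeping the divisor the same across visits. Count results above 1.96, below −1.96 and between them for each visit. Call the repeat induction a failure only if it alone shows no mean rise and increases near the chance rate of 2.5% on both baselines.

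With rumination as your main outcome, I would extend recruitment and run two groups once each.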